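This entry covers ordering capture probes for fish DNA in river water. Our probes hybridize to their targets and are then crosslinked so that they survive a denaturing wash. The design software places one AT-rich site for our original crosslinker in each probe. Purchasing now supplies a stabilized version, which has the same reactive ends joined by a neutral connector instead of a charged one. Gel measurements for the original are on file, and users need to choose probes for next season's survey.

Hold the order until the new crosslinker's preferred sites are known. Otherwise, every probe could contain a site it barely reacts with, and lost targets would be read as absent fish.

1. Ask what the old connector contacted. A cationic hydrogen-bond donor can favor the AT-rich minor groove while clashing with guanine amino groups. Removing it hurts the old site and helps its competitors, which may overtake it. This is less likely if the connector lies away from DNA.
2. Obtain matched test duplexes with only one candidate site apiece, because overlapping sites exaggerate yield.
3. Vary the central, reacting and flanking positions with one GC pair and then two. A single change can be tolerated and so conceal a real requirement.
4. Test both crosslinkers on the entire set. This step matters most, since the old site cannot serve as the new reagent's sole positive control. Match pH and buffer so that conditions do not masquerade as a connector effect.
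5. Set a subsaturating exposure on each reagent's best duplex, because saturation makes good and mediocre sites look alike.
6. Run denaturing gels and divide crosslinked intensity by crosslinked plus uncrosslinked intensity. Rank duplexes within each reagent, as effective doses are unequal.
7. Heat the products to depurinate them, cleave with piperidine and analyze the fragments. This locates the reacting bases and detects one-strand adducts, which would not retain a target during washing.
8. Compare the intact crosslinked duplex's mass gain with the expected value. Agreement supports the composition but does not identify the isomer.
9. Retain the software's rule only if rankings and reaction sites match, including sites the original rejects. Otherwise, redesign around the new reagent's measured preferences.

Support for reversed preferences is thin and comes from short duplexes, and the cause is not settled. Confirm a few finished probes through the actual wash before ordering the full set.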